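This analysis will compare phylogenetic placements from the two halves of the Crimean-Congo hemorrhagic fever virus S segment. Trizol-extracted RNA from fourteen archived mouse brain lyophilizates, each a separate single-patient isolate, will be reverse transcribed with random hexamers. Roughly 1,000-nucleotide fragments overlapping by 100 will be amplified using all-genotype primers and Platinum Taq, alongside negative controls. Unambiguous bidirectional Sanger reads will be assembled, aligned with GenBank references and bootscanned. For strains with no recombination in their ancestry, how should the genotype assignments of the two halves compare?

The two halves should receive the same genotype assignment for every non-recombinant strain. Each half should cluster with the same group of references, and the bootscan should favour that genotype along the segment, with no sustained, well-supported switch to another.

This follows because, without recombination, all sites in the S segment share one history. The genotypes differ by roughly a tenth or more of their nucleotides, so each half should contain ample information to distinguish them. Reassortment exchanges whole segments and cannot separate the two ends of S. Nearest neighbours within a genotype and bootstrap values may differ between the halves, since each samples a limited number of informative sites. Those differences, and brief dips in the bootscan, will not be counted as conflict.

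Assembling separate amplicons could in principle join pieces of different viruses. For that to change an assignment, a stock would have to contain two genotypes, with one dominating the first PCR and the other dominating the second so completely that neither trace looked mixed. These are separate single-patient isolates, and the primers are designed for all genotypes, which makes such a reversal unlikely. A substantial mixture would produce double peaks, and amplicons from different genotypes would usually disagree at several positions in their overlap. With unambiguous reads in both directions, overlaps that assemble and clean negative controls, mixed stocks are not a realistic reason to expect discordance.

Results will be tabulated as the genotype and bootstrap support for each half of each isolate. If none has recombinant ancestry, the expected result is agreement in all fourteen, reported as no evidence of recombination between genotypes in the S segment.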